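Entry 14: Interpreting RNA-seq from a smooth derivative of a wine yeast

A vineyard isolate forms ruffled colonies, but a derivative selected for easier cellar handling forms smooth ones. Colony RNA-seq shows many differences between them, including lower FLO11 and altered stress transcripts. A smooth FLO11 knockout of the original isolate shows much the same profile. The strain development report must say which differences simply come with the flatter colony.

Add a smooth mutant that still expresses FLO11, and estimate the shape effect from it. Try deleting all copies of CIS3, then confirm smoothness and FLO11 expression, since support for this control comes from one background. Flattening can change very little, whereas deleting FLO11 disturbs many genes, including its upstream regulators. Compare every strain with the ruffled isolate. Changes of similar size in all smooth strains are candidate shape effects. Report those shared only by the derivative and the FLO11 knockout as consistent with reduced Flo11.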